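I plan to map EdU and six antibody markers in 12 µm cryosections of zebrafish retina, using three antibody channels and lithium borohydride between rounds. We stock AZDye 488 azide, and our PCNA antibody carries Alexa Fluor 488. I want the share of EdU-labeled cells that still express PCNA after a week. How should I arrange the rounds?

Two of your readouts share a color, so you will be trusting a treatment to destroy one. Harsh processing often spares the small feature that a detector sees. Ethanol preservation, for instance, might be expected to expose bacteria in milk to the enzyme used to digest host DNA, yet enough bacterial DNA can survive for sequencing, for unknown reasons.

Your likely survivor is EdU. In mouse paraffin sections, clicked AZDye 488 remains bright after two borohydride treatments, although Alexa Fluor 488 on antibodies bleaches. If frozen retina behaves similarly, cells that have stopped dividing would look PCNA-positive in a later round. Imaging a spare clicked section before and after bleaching, at matched settings, would settle that.

Image PCNA first, treat with 1 mg/mL lithium borohydride for 15 minutes, and confirm that the green is gone. Then click for 30 minutes. Prior bleaching does not noticeably harm that reaction in mouse sections. Put every subsequent marker in another channel.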